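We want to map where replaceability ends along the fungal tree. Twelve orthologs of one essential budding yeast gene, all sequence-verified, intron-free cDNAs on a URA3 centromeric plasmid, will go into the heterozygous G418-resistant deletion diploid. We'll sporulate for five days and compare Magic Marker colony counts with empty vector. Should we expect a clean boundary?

**Best answer:** Faulty splicing is the usual fear, but your cDNAs dispose of that.

Your boundary, though, rests on negatives from a bulk selection. Where some colonies grow regardless, a weak success can pass for failure. Here a barely adequate ortholog could resemble empty vector, making replaceability look narrower or patchier than it is.

Magic Marker plating can miss roughly a third of real complementation, including partial rescue and even rescue by yeast's own gene. Background is probably part of the reason. The evidence is thin and labs differ, so check your own negatives before drawing the tree.

Dissect every one on nonselective medium, beside empty vector and the native gene. Start with twenty tetrads, continue to about fifteen plasmid-bearing wild-type spores, and allow a week. Count small or third survivors as rescue if they recur, resist G418, grow without uracil and fail on 5-FOA. Mark a branch negative only when none appears, the native gene rescues and empty vector doesn't.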